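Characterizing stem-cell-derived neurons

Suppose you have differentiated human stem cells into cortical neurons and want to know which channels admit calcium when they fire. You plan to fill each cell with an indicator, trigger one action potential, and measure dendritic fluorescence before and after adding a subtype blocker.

Crediting the lost fluorescence to the blocked channel assumes that the action potential stays constant. In proximal apical dendrites of mouse layer-5 pyramidal neurons, this can fail: N-type block broadens the spike and increases calcium, whereas combined ML218 and NNC 55-0396, used against T-type channels, shrink both. Laboratories working in other settings get different results, so test your cultures. Record spike height and width at the imaged spot before and after each drug, including a vehicle control. Unless the block is selective and calcium falls under an unaltered spike, label your result a drug-sensitive fraction.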